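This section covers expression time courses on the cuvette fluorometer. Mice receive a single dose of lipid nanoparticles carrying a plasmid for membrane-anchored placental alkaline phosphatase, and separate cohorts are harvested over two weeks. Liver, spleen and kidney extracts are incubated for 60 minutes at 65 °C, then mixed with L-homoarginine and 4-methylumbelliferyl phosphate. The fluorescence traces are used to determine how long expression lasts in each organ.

1. Include several vehicle-dosed mice at each harvest. Mouse kidney can retain substantial endogenous phosphatase activity after heating and inhibition, whatever the carrier or instrument. In a time course, this can pass for durable expression.

2. Fix part of each organ before homogenizing, because you will need an independent readout. Stain it beside vehicle tissue and a known positive.

3. Convert slopes to enzyme amounts with placental phosphatase standards and divide by protein, so that harvests can be compared.

4. Plot the treated mean minus the vehicle mean for each organ and day, with confidence intervals. A buffer cuvette or control liver cannot reveal renal background. Its size is poorly documented, so use your own measurements.

5. Accept a kidney time point only when it exceeds vehicle and staining or reporter mRNA confirms it. If both groups are similarly high and staining is negative, record background and explain the omission from the curves.

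6. Mark kidney as unresolved wherever controls are missing, since the raw trace can neither prove nor rule out expression.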